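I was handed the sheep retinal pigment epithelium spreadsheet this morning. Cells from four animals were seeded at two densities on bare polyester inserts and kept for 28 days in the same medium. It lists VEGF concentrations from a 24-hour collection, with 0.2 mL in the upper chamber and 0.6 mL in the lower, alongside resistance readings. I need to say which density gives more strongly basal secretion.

These numbers arise as cells release VEGF from both faces and it accumulates in two separate pools of medium. What I see therefore depends on release, losses and chamber volume.

I would distrust the ratio if I were ranking coatings from a four-hour sample. Polarized cells can then appear unbiased or reversed, and I would rank by basolateral:apical BEST1 staining instead. Here both groups sit on bare polyester, so there is no coating to skew the comparison. The collection also ran for a whole day, and secretion is what I was asked about. I can use the standard calculation.

After subtracting the medium blank, I will compute (lower concentration × 0.6 mL) ÷ (upper concentration × 0.2 mL). Skipping the volumes would make every ratio threefold too small. I will look through the resistance readings for obvious leaks, average replicate inserts, and compare densities within each animal. If one density gives consistently higher ratios that exceed one, I will recommend it. Otherwise, I will report no clear advantage.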